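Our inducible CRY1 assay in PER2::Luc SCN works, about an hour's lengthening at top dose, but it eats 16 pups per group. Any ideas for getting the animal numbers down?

Use each slice as its own control, if you aren't already, since baseline variation is probably driving your numbers.

1. Record five cycles before and after induction, omit the first day after dosing, and compare period changes against vehicle. If the SD of those changes is 0.5 h, about six pups per group gives over 80% power for a one-hour effect.
2. Split each SCN at the midline for matched vehicle and induced halves, after checking that the halves cycle well.
3. If induction reverses on washout, test several doses per slice in balanced order.
4. Otherwise, use only vehicle and top dose routinely, because halving the effect roughly quadruples the numbers.
5. Try pCry1-Luc slices if available. Lengthening can be up to roughly double, possibly because CRY1's partner PER2 isn't fused to luciferase. Pilot both lines first, as extra scatter or slices too damped to fit could offset the saving.

Estimate the SD from your existing traces first, and keep the pup as your biological replicate.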